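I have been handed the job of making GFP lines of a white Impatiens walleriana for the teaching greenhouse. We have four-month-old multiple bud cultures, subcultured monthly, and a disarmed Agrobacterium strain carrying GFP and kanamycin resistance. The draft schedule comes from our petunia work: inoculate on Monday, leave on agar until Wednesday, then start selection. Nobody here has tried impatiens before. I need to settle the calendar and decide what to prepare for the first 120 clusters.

Monday to Wednesday is only two days of co-culture, and these are impatiens bud clusters. They give little or no GFP after two or three days and need six or seven, so I will start selection on Sunday.

On agar, that would invite bacterial overgrowth. Nearly dry filter paper can restrain the bacteria for up to ten days, so I must change the support along with the calendar.

I will immerse 5 mm clusters for 30 minutes in bacteria at OD600 0.5, in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4, and pipette off the liquid. I need twelve 100 mm dishes without agar, each holding ten clusters on paper with about 40 µL of medium. After six dark days at 24°C, checking for drying and overgrowth, I will transfer to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

I can hope for fluorescence in roughly a third, though stable plants will need separate confirmation. The timing evidence is thin, so I should also try three, five, seven and nine days on our cultivar.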